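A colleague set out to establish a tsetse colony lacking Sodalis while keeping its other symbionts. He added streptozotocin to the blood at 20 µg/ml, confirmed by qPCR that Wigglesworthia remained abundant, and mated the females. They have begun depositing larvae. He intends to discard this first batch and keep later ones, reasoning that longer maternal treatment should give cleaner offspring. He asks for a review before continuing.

He should keep those pupae, because they are probably the only ones these mothers will produce. Blood containing 2.5–20 µg/ml causes ovarian atrophy and ends deposition after the first cycle. Wigglesworthia stays at normal density, so his qPCR cannot vouch for fertility. Direct toxicity is likely, although the mechanism is unknown.

A new cohort should receive 0.5 µg/ml in every meal from emergence, roughly every 48 hours. That dose maintains reproduction and still produces cleared young. He should mate females at three to four days, keep treating them, and compare larvae per surviving female with untreated controls for at least two cycles.

All pupae should be saved by cycle. Offspring need Sodalis testing by exochitinase qPCR and microaerophilic culture, with untreated positive controls. Their Wigglesworthia and Wolbachia copies per host genome should match controls of the same age. He can then intercross cleared cohorts without antibiotic, confirm the next generation and retest fortnightly.

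These doses rest on one Glossina morsitans morsitans colony fed defibrinated horse blood. With another tsetse species or blood source, he should first pilot doses near 0.5 µg/ml.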